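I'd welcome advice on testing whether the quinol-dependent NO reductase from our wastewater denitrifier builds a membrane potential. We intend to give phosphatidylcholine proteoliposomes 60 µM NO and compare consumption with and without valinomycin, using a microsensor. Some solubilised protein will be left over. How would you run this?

Follow separate coupled and uncoupled samples until the NO is gone. Find the concentration giving peak activity, and divide uncoupled by coupled slope there. Early readings understate this ratio in one enzyme of this class, whose liposomes are clearly inhibited above roughly 20 µM only after uncoupling.

Beforehand, try working doses of valinomycin, CCCP and solvent alone on your leftover protein. Limited evidence shows valinomycin slowing that enzyme in detergent, unlike CCCP. Both stimulate its liposomes comparably, so concealed stimulation is unproven. Use whichever ionophore leaves your solubilised rate untouched.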